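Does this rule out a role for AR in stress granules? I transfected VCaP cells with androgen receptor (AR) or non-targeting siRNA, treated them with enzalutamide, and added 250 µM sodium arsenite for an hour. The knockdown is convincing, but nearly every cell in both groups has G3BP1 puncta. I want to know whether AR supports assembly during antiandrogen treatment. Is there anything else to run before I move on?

Most people would start with 250–500 µM too, but that is roughly 10–25 times what this question needs. Above about 100 µM, the knockdown effect disappears, probably because severe stress overrides a supporting factor.

Use the fact that enzalutamide primes AR-positive cells to respond to otherwise insufficient stress. Give non-targeting cells 10 µM enzalutamide or vehicle for 24 hours, followed by 0, 10, 20, 50 or 100 µM arsenite for an hour. Take the lowest dose at which the combination gives clear granules while each treatment alone stays at background. Expect around 20 µM. A half-maximal dose from the vehicle curve would overshoot.

Now compare your siRNAs under that combination, fixing at 30, 60 and 75 minutes. Look for fewer granule-positive knockdown cells at the first two times, with recovery by the last. That pattern means AR speeds assembly without being essential.

These numbers rest on one line and one siRNA, so adjust the timing to your controls and confirm with another siRNA. Your existing plate shows that both groups can make granules.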